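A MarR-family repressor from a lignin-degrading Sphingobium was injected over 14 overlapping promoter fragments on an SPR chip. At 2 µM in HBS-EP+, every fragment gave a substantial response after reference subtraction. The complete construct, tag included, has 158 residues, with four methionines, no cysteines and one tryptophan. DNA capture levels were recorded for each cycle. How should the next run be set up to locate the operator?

Start from what the instrument senses, which is mass. The number of captured probes is proportional to their response divided by their mass. Placing one dimer on each, and correcting for the different responses of protein and DNA, gives:

Rmax = captured DNA response × (dimer mass/probe mass) × 0.78.

Thus %Rmax = 100 × response/Rmax estimates dimers per hundred probes.

When a MarR protein carries even one cysteine per monomer, buffer without reductant can let disulfides join dimers, inflating signals everywhere. That would call for 1 mM DTT before any other change. This construct has no cysteines, so it cannot form disulfides, and ordinary titration is the right next step.

Occupancy at concentration C is C/(C + KD). At 2 µM, an operator may be saturated while weak, nonspecific sites also fill. Lowering C empties the weak sites first.

Therefore keep HBS-EP+ and screen at 10, 100 and 1,000 nM, adding an unrelated probe. Compare late-injection %Rmax values. If background persists, try more salt or competitor DNA, and check aggregation and surface binding. Truncate and align the fragments that stand out.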